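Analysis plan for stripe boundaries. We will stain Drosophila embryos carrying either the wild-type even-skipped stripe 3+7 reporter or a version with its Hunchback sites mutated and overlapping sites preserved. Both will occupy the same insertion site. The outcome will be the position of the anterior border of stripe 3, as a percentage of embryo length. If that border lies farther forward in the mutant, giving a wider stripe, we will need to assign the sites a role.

Compare the borders in stage-matched embryos and read anterior expansion as loss of repression. Double mutants are needed when lost expression is about to be attributed to an activator. In stripe 2+7 reporters, for instance, mutating predicted Caudal sites erases stripe 2 by releasing Hunchback, and additionally mutating Hunchback sites restores it. Here the single mutant would gain expression, which exposes the repression directly, and overlapping sites are spared. We will therefore use the two planned lines and report the Hunchback sites as repressor sites.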